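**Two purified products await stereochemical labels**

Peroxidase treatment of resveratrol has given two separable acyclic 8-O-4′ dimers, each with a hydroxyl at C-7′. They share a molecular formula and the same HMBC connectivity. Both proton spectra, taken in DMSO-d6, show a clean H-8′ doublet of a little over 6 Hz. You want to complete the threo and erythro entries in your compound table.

**Diagnosis:** Either configuration gives that splitting in DMSO-d6. Running ROESY or making 7′-ethers will not resolve the ambiguity.

**Fix:** Overlay carbon spectra obtained under the same conditions, identifying C-7′ and C-8′ with HSQC and HMBC. Enter the product with both signals higher, usually by 0.5–1 ppm, as provisionally threo.

**Check:** Remeasure the H-8′ doublets in acetone-d6, looking for roughly 7.0 Hz from threo and 5.8 Hz from erythro. Experience with this check is limited. Unless the larger coupling accompanies the higher shifts, mark both entries as tentative.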